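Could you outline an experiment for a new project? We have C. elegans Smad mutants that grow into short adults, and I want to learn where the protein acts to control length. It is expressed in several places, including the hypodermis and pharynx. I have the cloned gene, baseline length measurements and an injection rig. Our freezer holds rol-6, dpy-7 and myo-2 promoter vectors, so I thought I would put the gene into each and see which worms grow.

Obtain elt-3 as your first hypodermal promoter, and plan to test drivers together. Both rol-6 and dpy-7 can function in hypodermis yet produce no Smad rescue alone, so your design could discard a tissue that matters. Their cycling with molts might leave the Smad scarce when it is needed, but that idea is untested.

1. Start from a null allele if you can, since missense protein may interfere.
2. Establish attainable rescue with your cassette under its native promoter. Retain small introns, remove large ones that might hold enhancers, and check that any tag preserves function.
3. Build the elt-3 and pharyngeal constructs. Because myo-2 covers only muscle, add marg-1 for marginal cells if possible.
4. Inject the drivers separately, then co-inject them, which takes no further cloning. Compare pharyngeal expression with and without any construct that fails alone. An ineffective hypodermal construct can lift partial pharyngeal rescue to nearly the native level, and extra gain suggests that its tissue contributes.
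5. Establish several lines per mix. Pick fluorescent larvae, since choosing adults invites selection for size.
6. Measure synchronized worms at 20°C, 96 hours after egg laying and again at around 120 hours, when all are laying. Rescued animals mature sooner, which exaggerates the early difference.
7. Calculate each line's percentage gain as 100 × (transgenic mean / non-transgenic sibling mean − 1), and compare it with the native control. Expect elt-3 alone to give perhaps a little under half as much.
8. If a non-hypodermal driver rescues, look for hypodermal leakage in long-exposure reporter images. Also confirm that this promoter driving dpy-7 cannot rescue a dpy-7 mutant.

Conclude only that a rescuing tissue can contribute, since normal requirement is a separate question. The promoter ranking is provisional: results differ among labs, and the case against dpy-7 is weaker than that against rol-6. Check it by running your freezer promoters beside elt-3 with one cassette and one allele.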